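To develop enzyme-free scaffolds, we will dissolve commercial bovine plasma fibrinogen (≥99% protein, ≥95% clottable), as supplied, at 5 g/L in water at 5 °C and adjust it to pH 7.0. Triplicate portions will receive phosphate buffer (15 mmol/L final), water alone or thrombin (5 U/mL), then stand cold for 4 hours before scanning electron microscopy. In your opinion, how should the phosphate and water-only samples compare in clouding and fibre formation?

Fibrinogen normally forms fibres when thrombin removes its fibrinopeptides and exposes sites that join neighbouring molecules. Intact fibrinogen can also associate without cleavage. At pH 7.0 it carries a net negative charge, and in nearly salt-free water the resulting repulsion helps keep molecules apart. A little phosphate screens that repulsion and can bind positively charged patches, while cold favours association. Because the phosphate is added as a buffer to an already neutral solution, the comparison should hold pH roughly constant.

A plasma product could carry traces of thrombin, which raises the question of whether any fibres would just be ordinary fibrin. To explain a difference here, however, the trace would have to clot the phosphate portions within four hours at 5 °C while leaving the water portions unchanged. Both come from the same solution, cold slows the enzyme considerably, and thrombin does not require phosphate. Fibrin also polymerises readily at low ionic strength, so meaningful contamination should reveal itself in the water control. It is an unlikely explanation for assembly confined to the phosphate samples.

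I would expect the phosphate samples to turn visibly cloudy and yield fibrous aggregates, possibly a soft network, while the water-only samples remain largely clear and dry to a film with few or no fibres. The thrombin portions provide the fibrin reference for morphology. That contrast would reasonably be read as phosphate-induced assembly, and the design suits the purpose.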